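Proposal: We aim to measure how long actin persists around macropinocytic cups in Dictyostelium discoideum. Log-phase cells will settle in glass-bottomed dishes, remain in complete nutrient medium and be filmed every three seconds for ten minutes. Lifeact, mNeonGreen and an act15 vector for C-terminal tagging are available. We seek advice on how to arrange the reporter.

Review: With any reporter in an organism that develops, I ask whether it must last through a change of cell state, since cells may then dispose of proteins they previously tolerated. In Dictyostelium, mNeonGreen with a free C-terminus can lose most of its fluorescence by the slug stage, probably through degradation. Laboratories differ on this, so anyone imaging slugs should check, and favor mNeonGreen first or Achilles.

That loss requires development, however, and development requires starvation. These cells are growing and remain fed throughout. Both Lifeact orientations work in such cells, so the tag's position gives no reason to expect missed cups.

Use the conventional design in the vector you have: Lifeact, a linker, mNeonGreen and a stop codon. Pick moderately expressing cells, film as proposed, and time each cup from the appearance of its actin signal to its disappearance.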